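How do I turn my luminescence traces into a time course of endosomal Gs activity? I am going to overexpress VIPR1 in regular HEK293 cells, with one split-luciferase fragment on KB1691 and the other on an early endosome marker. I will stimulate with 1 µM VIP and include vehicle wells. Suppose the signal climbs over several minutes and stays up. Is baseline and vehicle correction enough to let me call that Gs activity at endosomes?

Yes, for this combination of receptor, sensor and location, provided you trim the first minute.

There is a reason to ask. In split-luciferase assays on HEK293 cells overexpressing a receptor that couples to both Gs and Gq/11, KB1691 and Nb37 can pick up a Gq/11-dependent signal that makes Gs activity look larger than it is. VIPR1 does this at the plasma membrane with both sensors. The usual answer is to compare DMSO wells with wells containing the Gq/11 inhibitor YM-254890, and to estimate Gs from the latter.

However, the extra signal depends on the compartment, and you are measuring KB1691 at endosomes. VIPR1-driven recruitment of that sensor to that location, in the cells you describe, is a case where the untreated response can be read as Gs. You can follow the ordinary procedure:

1. Plate replicate wells for VIP and for vehicle from the same transfection, so that expression is comparable.
2. Add luciferase substrate and collect a 5-minute baseline, reading every 30 seconds.
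3. Add VIP or vehicle and continue at the same interval for 30 minutes.
4. Divide every reading by the mean baseline of its own well. This adjusts for differences in starting brightness.
5. Subtract the mean normalised vehicle trace at each time point to remove drift and the effect of adding liquid.
6. Leave out the first 60 seconds after VIP, because plasma membrane signal can bleed into the endosome trace during that period.
7. Plot the rest of the time course. If you want a single number, take the area over the same window in every experiment.

You would need the inhibitor and DMSO comparison if you later moved to the plasma membrane or changed to another receptor that might couple to Gq/11. For the experiment you describe, go ahead without it and report the corrected curve as endosomal Gs activity.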